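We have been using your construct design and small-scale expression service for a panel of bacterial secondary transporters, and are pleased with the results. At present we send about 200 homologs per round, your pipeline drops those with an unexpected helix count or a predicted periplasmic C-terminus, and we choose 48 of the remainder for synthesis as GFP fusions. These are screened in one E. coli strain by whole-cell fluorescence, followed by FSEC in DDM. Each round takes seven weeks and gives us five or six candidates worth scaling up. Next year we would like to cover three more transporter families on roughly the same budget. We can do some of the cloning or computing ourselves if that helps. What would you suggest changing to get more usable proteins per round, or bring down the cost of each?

I'd synthesize fewer, better-chosen genes and test each in more conditions, since you lose about 90% after paying for them.

1. Cluster homologs at about 70% identity and pick 32 diverse ones, favoring thermophiles and little predicted disorder. Check rejects with AlphaFold, as a predictor that is good overall can repeat one miscount across a family. Which tool does best varies unpredictably, so try several on each family's known structures before filtering.
2. Order gene fragments and clone them yourselves, sequencing only the hits.
3. Screen two strains, such as C43(DE3) and Lemo21(DE3), at 20 and 30 °C.
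4. Reserve FSEC for the brightest dozen, comparing DDM with LMNG and adding a ten-minute heat challenge to rank stability.

Check the new families' topology first, as our filter could discard an entire family. Those with periplasmic C-termini need N-terminal GFP or a His tag. Pilot 16 genes per family in one shared round, then spend the remainder on relatives of the winners.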